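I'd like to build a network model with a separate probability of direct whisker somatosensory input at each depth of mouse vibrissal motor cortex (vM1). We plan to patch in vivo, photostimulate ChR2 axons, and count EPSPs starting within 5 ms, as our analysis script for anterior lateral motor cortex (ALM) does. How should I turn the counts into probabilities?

Best answer: Your 5 ms window belongs to ALM. Latencies are shorter in vM1, so that window could admit relayed responses and inflate your probabilities.

Build a vM1 cutoff first. With 20 mW, 2 ms pulses in a 400 µm spot, record the time from light onset until each EPSP reaches 10% of its peak. Then apply 1 mM TTX topically and repeat once spikes are gone. In vM1 in vivo, the earlier EPSPs remain, identifying connected cells. Put the cutoff between their pre-drug latencies and those of cells that lose their responses.

Whether TTX suffices alone is less settled. Supplement it with 100 µM 4-AP in several cells, especially ones whose EPSPs were lost. Any rescue means calibrating with the pair. With early survivors and no rescue, skip 4-AP.

Use the cutoff for drug-free cells at the same illumination, treating those connections as inferred, or continue with drugs if the latency groups overlap. Then divide connected cells by all tested cells in each depth bin, and give the model those fractions.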